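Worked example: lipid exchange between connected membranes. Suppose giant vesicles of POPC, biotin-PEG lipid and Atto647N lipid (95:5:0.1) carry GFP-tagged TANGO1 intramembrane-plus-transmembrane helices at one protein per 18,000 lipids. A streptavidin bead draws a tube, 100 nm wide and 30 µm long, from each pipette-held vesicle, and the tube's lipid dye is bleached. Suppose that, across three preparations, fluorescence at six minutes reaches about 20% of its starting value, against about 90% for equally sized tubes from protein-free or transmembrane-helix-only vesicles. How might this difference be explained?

Bleached dye is replaced by diffusion from the vesicle, through the neck and along the tube. With a diffusion coefficient of roughly 5 µm²/s, a 30 µm tube should refill on a timescale of a minute or two, which fits the controls. Reaching only 20% in six minutes means exchange is at least tenfold slower, and the matched dimensions exclude tube size as the cause.

Could so little protein do this? One molecule per 18,000 lipids covers roughly 0.1% of the membrane or less, far too little to obstruct diffusion if evenly spread. However, all incoming lipid must cross a neck only about 300 nm around. A few hundred molecules could crowd that region, and a 20 µm vesicle holds roughly 200,000. The transmembrane helix alone has no effect, which implicates the intramembrane helix, whose partial insertion could favour curved membrane.

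The likeliest explanation is that the intramembrane helix concentrates the protein at the vesicle–tube junction, forming a partial barrier to lipid diffusion. This predicts GFP enrichment at the neck.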